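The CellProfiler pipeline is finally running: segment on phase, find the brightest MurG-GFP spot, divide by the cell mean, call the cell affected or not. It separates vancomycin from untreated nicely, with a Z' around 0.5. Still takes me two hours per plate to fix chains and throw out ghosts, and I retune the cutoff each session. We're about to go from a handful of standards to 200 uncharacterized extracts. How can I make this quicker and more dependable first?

I'd automate the rejection of bad objects and let each plate's controls set the cutoff. A Z' of 0.5 is respectable for imaging, provided it holds without hand editing.

For chains, try Omnipose's pretrained bacterial phase model and import the masks into CellProfiler. Phase often misses septa, so either add a membrane stain or accept short chains as single objects and use a high percentile of intensity over the median, which depends less on length than the brightest spot does. Remove ghosts with FilterObjects, using phase contrast against local background, plus width and area limits. Keep the rejected fraction as an output, or lytic extracts will look inactive. Your corrected plates make a ready test set.

Fix exposure, culture density and treatment time, and subtract background before taking ratios. Put about eight vehicle and eight vancomycin wells across each plate, and call a cell affected above the 99th percentile of that plate's vehicle cells. Score the fraction affected per well, aiming for at least 200 cells. Decide the failure rules beforehand, such as repeating plates with Z' below 0.4, then freeze the pipeline and check it on three separate days. Stagger additions or use small batches so the last wells aren't treated much longer.

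The bigger risk with extracts is specificity, because membrane-active compounds also cluster MurG, and crude extracts often contain surfactants and fatty acids. The brightest spot won't separate these from wall drugs, so record large foci, small foci and cytosolic signal separately, along with total intensity. In B. subtilis, vancomycin abolishes the normal small foci, depolarisation by valinomycin leaves some beside the large ones, and nisin also sends MurG into the cytosol. These patterns are qualitative and may not hold for other compounds, so check that your pipeline resolves them before using them to rank hits.

Before screening, run a blinded panel containing vancomycin, bacitracin, nisin, valinomycin (with 300 mM KCl and a matching control), gramicidin, CCCP, a detergent, chloramphenicol and blank medium extract. Spike vancomycin into that blank too, to check for masking. Image extracts on untagged cells to catch fluorescence.

Then pilot 20 extracts at two or three dilutions with a growth readout, reviewing only montages of hits and flagged wells. Treat hits as envelope-active until a DiSC3(5) or propidium iodide counterscreen has sorted them. If segmentation remains the bottleneck, score large and small spots per unit of total cell area, which avoids splitting chains altogether.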